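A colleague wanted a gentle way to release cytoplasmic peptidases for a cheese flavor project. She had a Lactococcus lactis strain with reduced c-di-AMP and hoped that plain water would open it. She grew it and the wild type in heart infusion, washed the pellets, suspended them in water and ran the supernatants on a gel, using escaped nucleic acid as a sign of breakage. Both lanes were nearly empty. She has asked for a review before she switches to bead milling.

Repeat the test with cells grown in unsalted glucose-yeast extract broth before giving up on water. Heart infusion can leave low-c-di-AMP cells fairly resistant to the shock, as can glucose-M17 or added NaCl. Washing does not undo that protection, probably because turgor is set during growth.

Keep glucose-M17 for starters. Dilute both strains 1:100 into broth containing, per liter, 13.3 g each of glucose and yeast extract and 10 mL of 0.1 M K2HPO4. Include one extra mutant culture with 0.2 M NaCl as a rescue control. At an OD600 near 0.5, harvest 1.5 mL and wash with pH 6.5 phosphate-magnesium buffer, first at full strength and then diluted tenfold. Suspend in 100 µL of water, spin within a minute and run 20 µL of supernatant.

Look for DNA and rRNA bands that are strongest in the unsalted mutant. If none appear, examine the washes. Support for this approach is qualitative and covers very few strains, so run a heart infusion culture alongside, and measure peptidase yield separately.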